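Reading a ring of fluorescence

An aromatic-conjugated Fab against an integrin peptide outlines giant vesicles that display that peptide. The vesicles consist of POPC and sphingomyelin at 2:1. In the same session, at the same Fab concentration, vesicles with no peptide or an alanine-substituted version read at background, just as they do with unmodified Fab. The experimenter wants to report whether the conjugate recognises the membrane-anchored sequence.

The ring can be read as epitope recognition. Aromatic conjugates sometimes attach directly to uncoated bilayers, especially those containing cholesterol or phosphatidylethanolamine, and a few mol% of PEG-lipid is then needed to recover specificity. Here both lipids are absent and, decisively, the peptide-free vesicles are already dark. There is nothing for a coat to suppress. Divide equatorial membrane intensity by background for at least 20 vesicles of each kind, and report those ratios together, with 1 indicating no detectable binding. Recheck the blank if the lipid recipe changes.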